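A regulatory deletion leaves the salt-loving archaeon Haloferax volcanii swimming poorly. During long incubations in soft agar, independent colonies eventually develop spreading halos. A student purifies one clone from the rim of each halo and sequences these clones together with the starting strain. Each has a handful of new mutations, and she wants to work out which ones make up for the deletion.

Begin with how a cell reaches the rim. It benefits both from overcoming its defect and from spreading faster generally, so successful lineages can accumulate both kinds of change.

Suppose a general spreading gene mutates in a fraction a of N lineages, while each lineage gains one suppressor among k equally likely pathway genes. Expected hits are Na for the spreading gene and N/k per suppressor gene. Whenever a exceeds 1/k, counting favors the wrong gene, and more clones only reinforce the error.

Wild type has no defect to suppress but can still improve. Therefore, take independent wild-type colonies through identical plates and sequence their rim isolates and parent. Subtract parental variants, counting large deletions too, and flag genes hit in both backgrounds as probable assay adaptations. Pool the remaining changes by pathway, which restores the suppressor signal to k × N/k = N.

If a fraction f of wild-type lineages hits a gene, n controls miss it with probability (1 − f)^n, so check doubtful genes in extra isolates. Evidence across species is thin, so confirm candidates by rebuilding them in the unselected mutant.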